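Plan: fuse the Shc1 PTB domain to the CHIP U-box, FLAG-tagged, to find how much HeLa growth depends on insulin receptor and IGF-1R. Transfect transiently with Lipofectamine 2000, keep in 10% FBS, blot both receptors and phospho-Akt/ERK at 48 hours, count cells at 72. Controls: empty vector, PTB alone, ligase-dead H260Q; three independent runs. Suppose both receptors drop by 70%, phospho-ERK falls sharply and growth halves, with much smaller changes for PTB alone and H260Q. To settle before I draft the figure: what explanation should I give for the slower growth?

The explanation depends on what the fusion can bind. The Shc1 PTB domain recognises phosphorylated NPXY motifs, which occur in the insulin receptor and IGF-1R but also in EGFR, ErbB2, ErbB3 and other proteins. EGFR is one of Shc's main partners, and HeLa cells express plenty of it. Only phosphorylated receptors would be captured, but serum and autocrine ligands should sustain some EGFR-family activity over two to three days. An overexpressed fusion that removes 70% of your intended targets is therefore likely to attack these too.

That could account for a substantial part of the phenotype. Insulin and IGF-1 receptors generally signal more strongly through IRS proteins to Akt, whereas EGFR and Shc are a major route to ERK. The sharp fall in phospho-ERK doesn't prove that EGFR is involved, but it fits broader receptor loss at least as well as loss of your two targets.

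I also considered simple competition with endogenous Shc, or toxicity from overexpression. Provided the constructs are expressed similarly, the small effects of PTB alone and H260Q make these minor contributors. However, those controls only show that ligase activity matters. They would look exactly the same whichever substrate was responsible for the slower growth.

For the figure, I would say that the fusion slows growth in a largely ligase-dependent way, accompanied by loss of both receptors and reduced ERK signalling. The likeliest explanation is combined degradation of several Shc-binding receptors, so the halving does not measure dependence on insulin receptor and IGF-1R. Blot your lysates for total and phosphorylated EGFR, ErbB2 and ErbB3, plus endogenous Shc. Then deplete the two intended receptors by about 70% with siRNA in the same medium, using linsitinib as a cross-check. That comparison will estimate their contribution, and I would expect smaller effects on both ERK and growth.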